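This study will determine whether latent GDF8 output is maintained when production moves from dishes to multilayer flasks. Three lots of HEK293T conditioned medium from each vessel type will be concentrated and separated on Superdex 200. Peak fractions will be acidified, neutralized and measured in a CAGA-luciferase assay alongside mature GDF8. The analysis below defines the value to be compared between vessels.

Only activity inhibited by the selective antagonist GASP1 will count. Acid-activated host material can inflate totals while escaping detection by untreated controls, titration and calibration.

Every lot will be read at non-saturating dilutions in paired wells, one containing 100 nM GASP1, verified to block comparable standard. We will interpolate both wells, subtract the inhibited concentration from the uninhibited one, and scale for dilution. Two checks will support each value. Residual activity should match an identically purified, acidified empty-vector lot, and unacidified complex should give GASP1-sensitive signal on cells expressing its activating protease, TLL2.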